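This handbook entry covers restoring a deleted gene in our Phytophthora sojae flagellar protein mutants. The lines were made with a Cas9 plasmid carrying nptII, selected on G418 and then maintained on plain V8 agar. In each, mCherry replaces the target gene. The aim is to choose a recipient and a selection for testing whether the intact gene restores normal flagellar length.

Most people first run an nptII PCR, see a band and abandon G418. Yet fresh nptII still confers resistance beside a fully silent copy.

1. Reject lines showing any growth on 50 μg/ml G418, because partial silencing produces many false positives.
2. Require undetectable nptII transcript by RT-PCR, with actin and resistant-line controls, because expression determines suitability.
3. Require that no-plasmid protoplasts regenerate well without drug and give no colonies with it, because few recipients have been validated.
4. Transform a passing line with the construct and fresh nptII, selecting at 50 μg/ml.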